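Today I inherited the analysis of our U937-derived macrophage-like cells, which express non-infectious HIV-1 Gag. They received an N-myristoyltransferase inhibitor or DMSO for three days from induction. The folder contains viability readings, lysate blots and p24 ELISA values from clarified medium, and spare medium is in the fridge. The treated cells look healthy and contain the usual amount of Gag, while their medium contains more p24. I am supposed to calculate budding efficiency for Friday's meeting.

The medium was only clarified, so those values include any soluble Gag. Blocking myristoylation can roughly triple p24 while particles become undetectable, apparently because unassembled Gag escapes. Dividing ELISA by lysate values would wrongly suggest better budding. I will spin the spare medium through 20% sucrose at 120,000 g for one hour at 4°C, blot equal pellet proportions, and express total, pelleted and cellular Gag relative to DMSO. Weaker pellet bands would point to blocked assembly. Soluble release remains an inference until I assay the layer above the cushion.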